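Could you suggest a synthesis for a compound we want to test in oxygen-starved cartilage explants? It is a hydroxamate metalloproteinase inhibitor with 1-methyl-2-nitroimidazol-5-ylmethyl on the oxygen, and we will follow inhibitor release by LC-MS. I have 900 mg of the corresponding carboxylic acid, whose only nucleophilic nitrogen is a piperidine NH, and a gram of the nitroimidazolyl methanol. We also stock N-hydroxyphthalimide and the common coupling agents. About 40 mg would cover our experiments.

The standard choice would be to turn your alcohol into an alkoxyamine through N-hydroxyphthalimide and couple that to the acid, which guarantees an oxygen linkage. Unfortunately, this particular alkoxyamine is unstable, and there is no assurance that cold or immediate use will save it. Build the hydroxamic acid first and attach the mask afterward. With the piperidine protected, competing N-alkylation should not deter you.

1. Protect the piperidine with Boc anhydride.
2. Stir the protected acid with 1.5 equivalents of carbonyldiimidazole in dry THF for an hour at room temperature. Add 2 equivalents of hydroxylamine hydrochloride and leave for 18 hours. Plan on isolating 50–65%.
3. Meanwhile, convert the alcohol to the chloride, for example with thionyl chloride. The product is a potent alkylator, so use gloves and a hood.
4. Deprotonate a small portion of hydroxamic acid with 1.0–1.1 equivalents of sodium hydride in dry DMF at −5 °C for 20 minutes. Add 1.0–1.1 equivalents of chloride, let the flask reach room temperature, and stir for 18 hours. This key step should give about 70–85%. Hydride in DMF risks thermal runaway, so work in small batches and never apply heat.
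5. Look for a gain of 139 Da by LC-MS. A gain of 278 Da means dialkylation and calls for less base and chloride. Mass cannot locate the group, so also confirm an oxygen-bound methylene by carbon NMR and a negative ferric chloride test.
6. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour at room temperature. Reversed-phase HPLC should return 50–60%.
7. Check by HPLC for unmasked inhibitor, since traces would act in your oxygenated explants too.

Budget for 20–30% overall. These estimates rest on a single cinnamic scaffold, so let your pilot decide whether to commit the remaining acid.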